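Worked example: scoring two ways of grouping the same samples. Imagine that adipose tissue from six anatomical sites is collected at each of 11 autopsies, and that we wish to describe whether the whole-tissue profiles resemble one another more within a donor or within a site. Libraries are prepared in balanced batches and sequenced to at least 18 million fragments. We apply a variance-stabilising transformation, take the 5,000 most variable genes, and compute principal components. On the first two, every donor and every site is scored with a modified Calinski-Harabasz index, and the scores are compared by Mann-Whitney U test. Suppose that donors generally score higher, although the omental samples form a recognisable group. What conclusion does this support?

An index of this kind rewards groups that are compact and well separated from the rest, so it suits your descriptive question. Every donor contributes every site, batches are balanced, and the genes and components are chosen without labels, so neither grouping has been built into the plot.

One thing to consider is that donor groups contain six samples and site groups contain eleven. Centroids of smaller groups wander further by chance, which could favour donors if the modification ignores group size. The usual Calinski-Harabasz weighting allows for this, and with that weighting equally strong effects would tend to favour the larger site groups. I wouldn't assume an artefact, though shuffling the labels would check your version. It would also give a better p-value than the Mann-Whitney test, since the 17 scores come from the same samples and aren't independent.

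The other limit is that two components show only the strongest patterns. Site differences could lie on later components or in a small set of genes, such as developmental regulators. They would have to outweigh the leading donor structure collectively to reverse the overall picture, which is less likely than their simply being a secondary pattern. The omental group fits this well, because one distinctive site can coexist with five that overlap.

The result supports the conclusion that, along the main axes of variation in these genes, whole-tissue profiles generally resemble one another more within a donor than within an anatomical site, with omental fat retaining a recognisable signature of its own. It doesn't imply that the sites are identical, or say why donors differ. Genetics, health, cell composition and circumstances around death could all contribute to the resemblance you have described.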